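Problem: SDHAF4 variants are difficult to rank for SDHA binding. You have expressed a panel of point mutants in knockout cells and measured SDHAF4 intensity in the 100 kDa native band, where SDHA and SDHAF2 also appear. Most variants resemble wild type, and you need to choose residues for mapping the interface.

Likely cause: Although the masses fit, you may be scoring self-oligomers of disordered SDHAF4, whose SDHA complexes can run much higher.

Remedy: Electrophorese each purified protein, including variants, and the reconstituted complexes next to your lysates. If SDHA-bound SDHAF4 lands near 150 kDa, score there and confirm by co-immunoprecipitation. The original band is then probably SDHA–SDHAF2 overlapping unattached oligomers.

Cautions: Migration is inconsistent across labs, so confirm yours before ranking. With membrane targets, control detergent and lipid shifts by matching conditions or spiking lysate before dismissing a complex.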